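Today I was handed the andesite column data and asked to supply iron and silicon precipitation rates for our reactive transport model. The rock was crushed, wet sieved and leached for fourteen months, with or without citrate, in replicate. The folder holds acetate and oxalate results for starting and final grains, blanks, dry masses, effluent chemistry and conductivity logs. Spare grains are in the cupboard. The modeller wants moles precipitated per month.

My first thought is final minus initial, divided by fourteen. But that assumes the rock's own contribution to the extracts stayed fixed. Crushing leaves cracks, fresh faces and clinging dust that probably dissolve in both reagents, and months of flow wear that reactivity away. Wet sieving doesn't prevent this. My difference would be precipitation minus lost extractability, so I could hand over a negative rate for columns where solids were accumulating. Using final yields alone would err upward by counting primary rock.

So what can I defend?

First, I'll confirm that all grains were extracted identically, then calculate moles as (extract molarity − blank molarity) × extract volume × column dry mass / subsample dry mass.

Second, I'll show starting and final values together, headed acetate-extractable and oxalate-extractable. The difference gets the heading "net change in extractability."

Third, I'll subtract the citrate-free mean from the citrate mean, with uncertainty from the replicates. These columns share fourteen months of leaching, making this my soundest comparison, though it is only relative.

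Fourth, I'll sum effluent concentration × volume and deduct the feed's contribution. There is no biomass to add. That gives the model a minimum release, which I mustn't shrink by adding a negative extraction difference.

Fifth, I'll check conductivity for an early pulse, which would fit the loss of very reactive material. Grains taken after it might make a better baseline next time, but that is untested and would miss early precipitates.

Sixth, I'll compare extract element ratios with the andesite's minerals and glass, and examine the spare grains for coatings. Supersaturated effluent won't settle anything.

The crushing explanation is an inference, and I have no correction factor to borrow. Unless independent evidence turns up, I'll tell the modeller that precipitation is unresolved and that the final pools only cap the secondary material these reagents recover.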